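Seeing Wnt genes switch on in a wounded Hydra, one might conclude that an extra head is coming. When head and foot are removed and a body wound is held open, some strains do grow one. The AEP strain activates these same head-promoting genes and grows none. Meeting an early requirement does not guarantee meeting the later ones.

**Worked case**

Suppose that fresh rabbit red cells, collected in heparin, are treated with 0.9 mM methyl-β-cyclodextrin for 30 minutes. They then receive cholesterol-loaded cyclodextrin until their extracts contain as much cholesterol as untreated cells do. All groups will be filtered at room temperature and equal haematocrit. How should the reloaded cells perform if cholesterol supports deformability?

Recovery is being judged by its first requirement, which flatters any treatment that stalls afterwards. Cholesterol content corresponds to Wnt expression, and a properly organized membrane to the head. We risk expecting normal filtration, and dismissing cholesterol if it fails to appear.

Red cell add-back can restore content completely while the cholesterol-enriched domains of the rim remain absent and filterability stays poor. For this rabbit preparation that is a suspicion, to be settled by live imaging. Label untreated, depleted and reloaded cells with the cholesterol probe mCherry-D4, starting at 0.55 µM for 25 minutes at 20 °C. Confirm by confocal microscopy that untreated cells have rim domains, then count rim and centre separately. Call repletion complete only if domain number and position recover along with content.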